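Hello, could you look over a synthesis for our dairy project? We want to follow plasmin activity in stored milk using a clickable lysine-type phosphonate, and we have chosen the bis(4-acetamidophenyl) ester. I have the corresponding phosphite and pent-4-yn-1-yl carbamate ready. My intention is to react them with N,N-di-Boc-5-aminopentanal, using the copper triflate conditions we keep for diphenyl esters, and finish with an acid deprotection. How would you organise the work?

I would make two changes. Most importantly, replace your aldehyde with 5-azidopentanal, because the di-Boc compound delivers at best about 5% under Lewis acid catalysis. The azide typically condenses at around 60–70% and tolerates an alkyne, although examples are few, so try your ester on a small portion first. Secondly, your acetamidophenyl phosphite calls for boron trifluoride etherate in acetonitrile. Allow 16 hours at room temperature. For unmasking, use resin-bound triphenylphosphine in THF for about three days, hydrolyse with water and filter. Treat the azide as potentially explosive, using a shield and avoiding distillation.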